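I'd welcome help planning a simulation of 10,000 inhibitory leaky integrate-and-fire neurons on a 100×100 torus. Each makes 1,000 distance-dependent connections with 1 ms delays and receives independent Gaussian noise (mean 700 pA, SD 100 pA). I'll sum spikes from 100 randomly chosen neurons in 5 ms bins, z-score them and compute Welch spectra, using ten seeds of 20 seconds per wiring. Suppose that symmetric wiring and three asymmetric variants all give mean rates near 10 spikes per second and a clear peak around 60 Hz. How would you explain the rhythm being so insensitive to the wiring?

The rhythm is most likely set by the timing and overall strength of recurrent inhibition, which your wiring variants share.

When many neurons fire together, their inhibition arrives after the delay and suppresses the network until it decays and the drive brings cells back to threshold. The roughly 17 ms period reflects that delay, the synaptic and membrane time constants, and the balance of drive and inhibition. Asymmetry changes where the connections land, but each neuron still receives about 1,000 inputs with the same kinetics. Spatial patterns can therefore shift or travel while the mean rate and frequency barely change.

Recording only 100 neurons could bury a weak oscillation, but you collect about five spikes per bin for 20 seconds per seed and already see a clear peak. Random sampling represents the whole sheet and mainly adds a broad noise floor, which would not create a common 60 Hz peak. The frequency also lies below your 100 Hz Nyquist limit.

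Lengthening the delay or the inhibitory decay should lower the peak frequency in all four wirings.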